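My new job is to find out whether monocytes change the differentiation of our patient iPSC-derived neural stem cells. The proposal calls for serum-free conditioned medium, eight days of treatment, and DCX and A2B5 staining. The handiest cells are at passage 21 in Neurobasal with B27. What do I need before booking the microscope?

I couldn't interpret flat staining from those cells. In an embryonic stem cell-derived line, monocyte medium raises both markers in KnockOut DMEM/F-12/B27 and neither in Neurobasal/B27, though proliferation drops either way. Its A2B5 response is also gone at passages 20–30, while DCX still responds. I don't know whether our patient cells share this, so I need both bases on one plate, each with 25% conditioned medium, 25% cell-free medium and a known inducer in separate wells. I'll order KnockOut DMEM/F-12 and thaw a vial below passage 10.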